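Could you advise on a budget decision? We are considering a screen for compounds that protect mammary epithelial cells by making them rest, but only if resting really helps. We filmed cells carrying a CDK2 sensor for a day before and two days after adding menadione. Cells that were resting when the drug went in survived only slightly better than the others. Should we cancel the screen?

Most people would decide from those starting labels, but stress can send many cycling cells into quiescence, where their improved survival hides the benefit. Before cancelling, read the sensor through the remaining movie, including daughters. Plot survival separately for lineages that were already quiescent, became quiescent, or kept cycling. Since switching takes time, also classify survivors at a fixed hour and compare later deaths. Proceed if both quiescent classes beat persistent cyclers and p21 knockouts, which lack spontaneous quiescence, fare worse than wild type under menadione, beyond any difference in vehicle.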